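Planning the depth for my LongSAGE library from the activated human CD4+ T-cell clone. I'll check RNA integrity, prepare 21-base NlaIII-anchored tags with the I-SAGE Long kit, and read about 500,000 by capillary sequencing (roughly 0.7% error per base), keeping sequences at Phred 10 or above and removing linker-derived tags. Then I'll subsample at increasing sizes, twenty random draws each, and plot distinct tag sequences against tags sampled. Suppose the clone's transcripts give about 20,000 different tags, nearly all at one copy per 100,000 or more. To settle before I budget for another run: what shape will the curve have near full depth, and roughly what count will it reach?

Let's start with what the vertical axis counts. It rises whenever we read a new string of bases, whether that string comes from a new transcript or a misread of an old one.

For the real tags, one copy per 100,000 gives five expected reads at full depth, or about 4.4 correct ones. The chance of missing such a tag is roughly 1%, so we should collect nearly all 20,000, and that component will flatten.

Now we add errors. Four bases are the fixed CATG, leaving 17 that can vary. At 0.7% per base, the chance of at least one error is 1 − 0.993^17, about 11%, giving roughly 56,000 faulty reads. A Phred 10 cutoff admits bases with error probabilities up to 10%, so we can't count on it to remove most of these, and linker removal doesn't address them.

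Could the errors mostly repeat one another? Each real tag has 51 single-substitution neighbours, making about a million possibilities. Variants of very abundant tags will recur, but most others will appear once, and almost none will match another real tag. That leaves roughly 35,000 to 50,000 false sequences, depending on how skewed expression is. To keep them below a tenth of the real count, we would need an error rate some thirty times lower.

If there were no transcripts left to discover, we would therefore still see a rising curve. Our twenty draws would only smooth it, because they all sample the same errors.

So we should expect an early bend followed by a nearly straight climb, reaching roughly 55,000 to 70,000 distinct sequences and still gaining around 6 to 9 per hundred reads. Before budgeting, we should filter more strictly, merge rare tags into abundant neighbours one mismatch away, and replot those matching the genome or transcriptome. That curve should level off near 20,000. Another run would mostly buy more errors.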